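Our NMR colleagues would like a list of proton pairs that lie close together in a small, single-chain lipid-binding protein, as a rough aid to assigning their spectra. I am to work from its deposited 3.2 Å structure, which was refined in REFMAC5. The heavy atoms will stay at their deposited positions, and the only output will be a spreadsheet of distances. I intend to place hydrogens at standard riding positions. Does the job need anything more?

I remember that riding hydrogens usually raise R free by about half a percentage point when REFMAC5 refines single-chain proteins at worse than 3 Å, so I omit them for that work. Here, though, the heavy atoms stay fixed and I only measure distances. Nothing is refined or scored against reflections, so the penalty cannot arise, whatever its cause. The hydrogens are simply the points I need to measure between. I will add them at standard positions, calculate the distances and send over the spreadsheet.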